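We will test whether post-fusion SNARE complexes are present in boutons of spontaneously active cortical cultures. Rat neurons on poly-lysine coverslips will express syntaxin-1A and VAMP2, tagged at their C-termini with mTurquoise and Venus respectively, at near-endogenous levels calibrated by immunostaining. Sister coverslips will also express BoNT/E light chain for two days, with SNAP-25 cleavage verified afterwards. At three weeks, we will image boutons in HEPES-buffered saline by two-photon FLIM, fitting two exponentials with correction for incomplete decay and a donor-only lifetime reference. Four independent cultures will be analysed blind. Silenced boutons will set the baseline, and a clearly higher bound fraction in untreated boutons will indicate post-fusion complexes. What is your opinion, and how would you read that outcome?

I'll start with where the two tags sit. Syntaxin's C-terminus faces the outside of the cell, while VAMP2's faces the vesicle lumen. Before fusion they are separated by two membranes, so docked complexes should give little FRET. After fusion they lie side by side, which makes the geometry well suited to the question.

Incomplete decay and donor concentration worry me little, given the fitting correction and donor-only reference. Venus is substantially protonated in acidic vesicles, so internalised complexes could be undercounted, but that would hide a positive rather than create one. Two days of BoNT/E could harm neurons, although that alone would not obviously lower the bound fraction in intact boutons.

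What else must hold for the difference to mean post-fusion complexes? Free VAMP2 on the surface could pass close to syntaxin, but that background grows with acceptor density and is chiefly a hazard of heavy overexpression. Your calibration to near-endogenous levels makes it an unlikely explanation for a clear increase in the short-lifetime fraction.

The silenced boutons must also lack the species that the probes detect. I would doubt that if the tags were N-terminal, since syntaxin and VAMP2 might still pair before fusion without intact SNAP-25 and bring cytoplasmic fluorophores together. Your lumenal and extracellular tags cannot meet until the membranes merge, so that pairing would add essentially nothing. I would also hesitate if release had been blocked only moments before imaging. After two days, however, NSF should have dismantled the old cis complexes, and your cleavage check will confirm that their supply was cut off. Incomplete silencing would only narrow the gap.

I would run the experiment as you describe, with silenced boutons as the baseline. A clearly higher bound fraction in the untreated sisters, reproduced across the four cultures, would make me fairly confident that their boutons contain post-fusion complexes.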